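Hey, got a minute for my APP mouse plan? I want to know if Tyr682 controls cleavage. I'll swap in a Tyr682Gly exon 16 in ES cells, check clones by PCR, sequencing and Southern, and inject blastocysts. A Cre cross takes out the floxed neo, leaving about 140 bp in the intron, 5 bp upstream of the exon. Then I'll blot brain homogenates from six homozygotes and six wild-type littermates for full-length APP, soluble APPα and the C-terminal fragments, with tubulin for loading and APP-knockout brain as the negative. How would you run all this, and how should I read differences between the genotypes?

The comparison assumes that the alleles differ functionally only at Tyr682, so the leftover sequence needs attention. A loxP remnant deep in an intron is usually harmless. Five bases upstream of an exon, however, lies inside the splice acceptor. Inserting 140 bp there separates the terminal AG from its polypyrimidine tract and branch point, which normally sit within roughly 40 bases. Unless the insert supplies replacements, correct splicing will probably be substantially impaired. Genomic PCR, sequencing and Southern blots would all still show a correctly targeted allele.

This exon encodes the end of the cytoplasmic tail, including the YENPTY internalisation motif. Cryptic splicing or intron retention could reduce APP or replace that tail. Reduced expression would lower all the products, while tail loss could raise surface residence and soluble APPα, mimicking the expected effect of Tyr682Gly. Tubulin, knockout brain and wild-type littermates cannot separate these explanations, and normalising to full-length APP cannot correct for an altered protein.

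Detection adds a second risk. Many C-terminal antibodies bind around Tyr682, so the substitution itself could weaken the full-length and fragment bands. Antibodies should recognise sequence away from that residue or be shown to bind both variants equally.

As designed, genotype differences could not be assigned to Tyr682. The cassette should be moved a few hundred bases into the intron, clear of conserved elements, or the mutation made without a scar. If the construct is retained, a scar-only Tyr682 line is needed. Before injection, Cre-excised ES cells should be checked by junction RT-PCR, product sequencing and allele-specific transcript measurement, with confirmation later in brain. Soluble APPα should then be measured in the soluble fraction, and full-length APP and fragments in the membrane fraction, using Tris-tricine gels for the fragments. With normal splicing and expression, altered product-to-APP ratios would support a role for Tyr682 in processing, possibly through trafficking.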